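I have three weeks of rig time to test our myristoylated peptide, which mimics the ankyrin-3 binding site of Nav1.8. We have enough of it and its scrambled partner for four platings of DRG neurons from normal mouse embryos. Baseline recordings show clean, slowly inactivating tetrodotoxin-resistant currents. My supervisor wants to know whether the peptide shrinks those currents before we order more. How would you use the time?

Build the experiment around cAMP-stimulated cells. In quiet cultures, displacing ankyrin-3 leaves conductance essentially unchanged, apparently because the anchor matters mainly for channels recruited during sensitization. A simple treated-versus-control test could make you abandon a good reagent.

Use the first plating to find a dose that stimulated neurons tolerate and to confirm that stimulation increases conductance with scramble present. This approach rests on little published work, so that pilot matters.

For the remaining platings, apply the peptides 24 hours ahead. As each coverslip's turn arrives, incubate it at 37°C in 250 µM 8-Br-cAMP for half an hour and record promptly. Alternate treatments, choose somata under 30 µm, and include 500 nM tetrodotoxin. Leave a few coverslips from both treatments unstimulated, where you should see no reduction.

Divide peak current density by its driving force to obtain conductance. Aim for about 16 cells per stimulated group if the standard deviation resembles the expected difference. Reorder if the confidence interval, adjusted for plating, shows lower conductance than stimulated scramble.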